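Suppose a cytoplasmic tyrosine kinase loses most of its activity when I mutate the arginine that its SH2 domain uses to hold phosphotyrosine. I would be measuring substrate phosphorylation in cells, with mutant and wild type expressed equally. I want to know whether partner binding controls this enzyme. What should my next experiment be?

Such a drop can come from lost binding or, where the SH2 domain activates the kinase by touch, from a disturbed contact. In human Fes, R483M changes NMR signals at that contact in the isolated, ligand-free domain, with unproven consequences for activity.

For your kinase, begin by mapping mutant-versus-wild-type HSQC differences, recorded without ligand, onto any activating interface. Then compare purified enzymes on a short unprimed peptide, omitting SH2 ligand and matching amounts and activation-loop phosphorylation. A remaining deficit suggests more than lost binding, so respond by trying another pocket substitution.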